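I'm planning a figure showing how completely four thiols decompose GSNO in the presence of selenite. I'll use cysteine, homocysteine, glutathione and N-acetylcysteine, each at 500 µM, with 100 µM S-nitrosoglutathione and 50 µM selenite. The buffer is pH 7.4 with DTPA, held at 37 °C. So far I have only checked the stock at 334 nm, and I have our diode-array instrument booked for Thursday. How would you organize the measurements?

The natural first move is to read every tube after 30 minutes, but that could scramble your ranking. Cysteine can finish within about five minutes, and at your selenite dose secondary products can then rebuild A334 to a flat, lasting level. Even with A500 subtracted, your fastest thiol could appear to stop halfway.

Give each thiol its own kinetic run instead. Take a GSNO spectrum, introduce selenite, start with the thiol, and acquire full spectra every half minute for 30 minutes.

For your figure, use each curve's own minimum in A = A334 − A500. Show (A_start − A_min)/A_start beside the time it was reached, and mark rebounding curves as lower bounds. Verify completion by loss of the 334 nm band, and use increasing uncorrected A480 to recognize products. Extend any run that is still falling.

For speed, fit just the decline to c + a·exp(−bt). Expect b to decrease in the order you listed the thiols. Include controls lacking selenite or GSNO, and try cysteine with 0.5–3 µM selenite for a clearer view of extent.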